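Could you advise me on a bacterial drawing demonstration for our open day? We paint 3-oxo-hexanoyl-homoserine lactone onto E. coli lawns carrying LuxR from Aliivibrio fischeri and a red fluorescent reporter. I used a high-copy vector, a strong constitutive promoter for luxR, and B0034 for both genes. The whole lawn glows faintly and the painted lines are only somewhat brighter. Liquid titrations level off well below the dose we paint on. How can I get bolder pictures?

I would make much less LuxR. Your design may supply so much that it switches on the reporter without ligand and even limits induced output. More inducer will not help once the response has levelled off, and more LuxR would probably brighten the background.

Check a luxR knockout first. If that lawn still glows above reporter-free cells, look at the reporter promoter or readthrough. Otherwise, go straight to B0033 for luxR, a nominal hundredfold drop in translation. Build an even weaker version with a poor start codon too, and keep B0034 on the reporter. You may get darker lawns and brighter lines together.

Titrate both beside the original, comparing baseline and plateau separately in background-corrected fluorescence per optical density. Expect to need more inducer, which you can spare. Pick the best contrast at your painting dose, and stop weakening when contrast stops improving or that dose is no longer ten to twenty times the half-maximal concentration.

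This advice rests on the related activator BjaR, so LuxR needs its own test. Paint a trial plate, since diffusion will dilute your inducer.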